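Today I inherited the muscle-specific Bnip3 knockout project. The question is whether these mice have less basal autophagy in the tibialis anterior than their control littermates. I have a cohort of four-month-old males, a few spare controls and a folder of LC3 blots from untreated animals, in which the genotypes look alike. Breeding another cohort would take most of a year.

Those similar bands settle little, since slow formation and slow clearance can leave LC3-II looking normal. I need to see what piles up under colchicine.

Fed mice will probably do, although not every lab gets accumulation in them. My spare controls therefore go first. They get vehicle or 0.4 mg/kg intraperitoneally on Monday and Tuesday mornings, with harvest on Wednesday morning and chow throughout.

A convincing increase means I can use four fed groups, crossing genotype with treatment and sizing them from the pilot's variance. I'll load about 100 µg per lane, put both genotypes on each membrane and normalize to a loading control. Each genotype's flux is its colchicine mean less its vehicle mean, and I'll test the interaction.

A flat pilot means a real defect could hide, so I couldn't call the genotypes equal. More drug is out, given that 0.6 mg/kg can kill mice. Instead I'd request approval to add groups fasted during treatment, watered and closely watched, for the shortest period that demonstrably works. Any difference there would concern induced flux alone.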